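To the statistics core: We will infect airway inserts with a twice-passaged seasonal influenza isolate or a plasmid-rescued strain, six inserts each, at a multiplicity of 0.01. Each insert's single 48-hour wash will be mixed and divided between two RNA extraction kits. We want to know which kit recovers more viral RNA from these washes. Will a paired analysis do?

Repeated sampling often complicates such analyses, but each of your inserts contributes only one wash.

Your inputs do have different preparation histories, and unmeasured contents can then masquerade as biological differences. A passaged isolate can look less fit than rescued virus at 0.01 or 0.1 while matching it at 0.001, probably through defective interfering particles. Ranking strains therefore calls for a dose series anchored at 0.001.

To mislead, though, the stock must differ between the two sides of the comparison. Your two sides are halves of one wash. Interference may well reduce what is in that wash, but both kits receive the same material.

Keep your dose and use the paired analysis. Calculate the log ratio of recovered RNA between kits for each of the twelve washes, then report the back-transformed mean and its confidence interval.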